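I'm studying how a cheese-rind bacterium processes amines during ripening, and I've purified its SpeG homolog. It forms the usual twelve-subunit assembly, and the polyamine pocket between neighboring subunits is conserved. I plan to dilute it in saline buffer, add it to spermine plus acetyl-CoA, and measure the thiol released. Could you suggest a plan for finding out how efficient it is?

Let the enzyme meet spermine well before acetyl-CoA. Carry it through dilution with 4 mM spermine in storage and 0.4 mM in the working stock, counting what reaches the wells. Pre-incubate at every assay concentration until rates stabilize, then initiate with acetyl-CoA. Filling that pocket may prime SpeG, and your planned order can yield misleading sigmoidal curves and efficiency estimates roughly a thousandfold low. Evidence across homologs is thin, so measure yours both ways, changing nothing else, and state the order with your constants.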